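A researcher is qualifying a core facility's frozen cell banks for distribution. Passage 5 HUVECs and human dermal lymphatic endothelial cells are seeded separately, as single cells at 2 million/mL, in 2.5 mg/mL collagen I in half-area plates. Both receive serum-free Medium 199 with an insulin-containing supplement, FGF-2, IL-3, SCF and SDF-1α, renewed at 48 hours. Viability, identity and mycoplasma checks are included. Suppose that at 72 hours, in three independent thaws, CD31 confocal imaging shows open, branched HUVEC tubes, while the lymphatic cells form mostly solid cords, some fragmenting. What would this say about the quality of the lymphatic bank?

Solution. The first step is to establish what the comparison controls for. Open HUVEC tubes show that the collagen, medium and factors can support lumen formation, and that the imaging can resolve a lumen. Agreement across three thaws makes a single handling accident unlikely. Those thaws all sample one lymphatic bank, however, so they would reproduce either a defect in the bank or a mismatch between healthy cells and the assay.

Next come the usual causes of a poor bank. Freezing injury, misidentification and mycoplasma are each tested directly by the included checks, and cord morphology adds little to those results. Passage 5 is within the normal working range for dermal lymphatic cells, so age alone is a weak explanation. CD31 is expressed by both lineages and outlines the structures without indicating why they differ.

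The remaining question is whether good lymphatic cells should succeed in this medium. The combination of SCF, IL-3 and SDF-1α with FGF-2 and insulin is tailored to tube formation by blood vascular endothelium. Lymphatic endothelium relies heavily on VEGF-C signalling through VEGFR-3 for survival and sprouting, and this recipe supplies no VEGF-C, serum or supporting cells. FGF-2 may provide some support, but equivalent responses to the cytokines cannot be assumed. Healthy lymphatic cells could therefore connect into cords, fail to open lumens and begin fragmenting by 72 hours. Renewing the same medium would not supply a missing signal, and HUVECs cannot serve as the positive control for another lineage's requirements.

The outcome is thus inconclusive about the lymphatic bank and gives no grounds for rejecting it. That judgement is firm, although inadequate medium remains a plausible cause rather than a proven one. Before tube formation counts toward release, the researcher should run the bank beside a known-good lymphatic lot, in this medium with and without VEGF-C. Only failure under conditions in which the reference lot forms tubes would count as evidence against the bank's functional quality.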